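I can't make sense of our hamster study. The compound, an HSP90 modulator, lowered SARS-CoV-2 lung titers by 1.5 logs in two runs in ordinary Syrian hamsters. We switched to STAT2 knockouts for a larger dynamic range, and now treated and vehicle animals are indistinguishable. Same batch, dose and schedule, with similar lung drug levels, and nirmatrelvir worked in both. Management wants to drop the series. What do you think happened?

My best bet is that your compound needs interferon signaling to work, which acting on HSP90 doesn't rule out. STAT2 knockouts lack normal type I and III interferon responses, so the switch may have removed the pathway it acts through. Nirmatrelvir inhibits the viral protease directly and would work regardless. I wouldn't drop the series on this result.

There are three explanations worth separating:

- The compound induces or amplifies interferon responses. Measure Mx2 and Isg15 in banked lungs, relative to viral load. A treatment-related increase only in normal hamsters would support this.
- Heavier replication in the knockouts overwhelms a modest effect or hides it at a titer plateau. Compare vehicle titers and any earlier samples, since earlier sampling may recover the difference.
- Target engagement differs despite similar drug levels. This is less likely, and HSP70 induction will check it if your series normally triggers that response.

The quickest decisive experiment is a dose response in matched wild-type and STAT2-knockout cells, ideally primary airway cells from your two hamster lines, or in interferon-competent airway cells with and without ruxolitinib. Include nirmatrelvir and viability controls, and use two inocula to separate pathway dependence from viral burden. Compare log reductions against each genotype's own vehicle control, since baseline replication can differ. Activity only with intact signaling would mean the knockouts were not a fair test of the compound.

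Ask management for three to four weeks. If dependence is confirmed, return to ordinary hamsters and test delayed treatment, noting that patients with impaired interferon responses may benefit less. If it isn't, repeat both genotypes side by side with earlier sampling.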